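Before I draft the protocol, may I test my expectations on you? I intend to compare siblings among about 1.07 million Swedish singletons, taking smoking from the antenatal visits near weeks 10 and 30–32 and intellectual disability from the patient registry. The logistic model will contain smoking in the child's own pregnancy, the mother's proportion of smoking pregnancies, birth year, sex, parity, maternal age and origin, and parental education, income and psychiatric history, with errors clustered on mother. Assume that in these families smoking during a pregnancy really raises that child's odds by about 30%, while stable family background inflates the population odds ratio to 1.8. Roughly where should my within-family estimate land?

It should land near 1.3. Including the mother's proportion of smoking pregnancies absorbs the stable family background behind the 1.8, so the own-pregnancy coefficient draws on mothers whose smoking changed between pregnancies.

I do wonder about carryover, but would it be large enough? Earlier smoking would have to harm a later fetus substantially, and the main routes, nicotine and carbon monoxide, act during the exposed pregnancy. An affected child could change the mother's later smoking, but intellectual disability is uncommon and usually diagnosed after the next sibling's birth, so that should shift little. I would draft around 1.3, expecting a wider confidence interval than for the population estimate because discordant families supply the information.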